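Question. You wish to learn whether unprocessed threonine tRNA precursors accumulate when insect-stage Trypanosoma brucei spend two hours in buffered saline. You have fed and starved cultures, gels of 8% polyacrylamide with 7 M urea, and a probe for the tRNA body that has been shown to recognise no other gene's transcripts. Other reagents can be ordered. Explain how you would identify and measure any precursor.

Model answer. Cross-hybridisation would be the usual worry with an unfamiliar band, but the probe's specificity is already established.

The harder matter is that a body probe reports only where related molecules run, leaving their structure to be inferred. It is tempting to regard anything slower than the main species as longer. Yet electrophoresis responds to shape as well as chain length, and where folding survives the denaturant, a slightly shortened molecule might lag behind its parent.

In this experiment, starvation will produce a band just above mature threonine tRNA, where a precursor with a short extension might be expected. Counting it would suggest that maturation had stalled, when finished molecules were in fact losing their ends.

That is because tRNA-Thr without its CCA tail runs above intact tRNA on this gel, even though it is three nucleotides shorter. The reversal is an empirical finding, and folding is only its suggested cause. Close bands must therefore be assigned by their termini. I would run deacylated RNA from fed, starved and refed cells, and hybridise with leader and trailer probes as well as the body probe. A precursor should bind at least one flanking probe, whereas trimmed tRNA should bind neither. I would then treat starved RNA with CCA-adding enzyme, which should bring the trimmed band down to the mature position, and check by sequencing that tailless reads accompany it. Finally, I would measure precursor from the flanking-probe signal alone, normalised for loading.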